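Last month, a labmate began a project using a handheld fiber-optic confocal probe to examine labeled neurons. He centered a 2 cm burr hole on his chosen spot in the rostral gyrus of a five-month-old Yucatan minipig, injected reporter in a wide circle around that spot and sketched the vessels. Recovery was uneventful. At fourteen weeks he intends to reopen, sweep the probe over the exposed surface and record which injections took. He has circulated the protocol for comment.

The weak point is the assumption that the exposed surface at fourteen weeks will be the surface he injected. A Yucatan's skull is still remodeling at this age, while its brain changes little in size. Cortex on the lateral side of the hole becomes covered, and the medial side stays accessible. However freely the probe moves, it cannot image through bone, so the outer arc of his circle may read as blank despite good expression.

For future animals, he should shift the hole laterally so that his chosen spot lies in its medial half. He should also replace the circle with a front-to-back row in that half, leaving room for the probe and avoiding the sagittal sinus and its veins.

In the pig already injected, he should start medially, use his sketch to follow vessels toward each missing site, and widen the lateral rim before scoring it. The size of the shift is unknown, as is the fate of central cortex. Logging site-to-rim distances at both operations will show how much offset he needs.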